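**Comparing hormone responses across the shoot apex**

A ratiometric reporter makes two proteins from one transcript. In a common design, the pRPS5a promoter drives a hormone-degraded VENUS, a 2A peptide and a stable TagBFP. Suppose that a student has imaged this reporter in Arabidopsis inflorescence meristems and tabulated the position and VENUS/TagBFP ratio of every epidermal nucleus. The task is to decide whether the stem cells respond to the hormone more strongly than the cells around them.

Reading these ratios directly can overstate stem-cell signaling, because this design gives a lower central ratio even without a degron. The reason is not established. First image a matched nondegradable line under identical conditions. Divide each control meristem's ratios by its peripheral median, average across plants at matched positions, and display this baseline beside the sensor map. Then calculate each plant's center/periphery ratio and divide the sensor mean by the control mean. Conclude that central signaling is higher only if the quotient's confidence interval, obtained by bootstrapping plants from both lines, lies below one.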